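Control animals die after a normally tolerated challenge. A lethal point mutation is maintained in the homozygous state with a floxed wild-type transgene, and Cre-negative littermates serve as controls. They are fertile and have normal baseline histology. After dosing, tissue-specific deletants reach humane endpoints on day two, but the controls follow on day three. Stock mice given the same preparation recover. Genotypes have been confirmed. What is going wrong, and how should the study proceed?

The likeliest explanation is incomplete rescue by the transgene. The Cre-negative controls are homozygous mutants in every tissue, relying on a construct that may be expressed weakly, patchily or without normal stress induction, and whose product may compete with mutant protein. That can support development and fertility yet fail under challenge, which can demand far more pathway activity. The deletants' earlier decline may therefore reflect tissue-specific loss on top of a body-wide deficiency, and the two groups may even be dying of different causes.

Genetic background comes next, followed by colony health or microbiota, since stock mice may differ in both. Their recovery makes a faulty preparation unlikely. Disruption of a gene at the transgene insertion site is a less likely possibility.

Pause challenges at this dose and review the deaths with the veterinarian. Examine stored blood and major organs from both groups, because failure outside the targeted tissue would suggest where rescue is inadequate. Abundant transgene RNA may yield little protein, so measure total protein in the target tissue relative to mice without the transgene. For a fold change R, the wild-type share is roughly (R − 1)/R, assuming mutant protein is unchanged. A share below a heterozygote's nominal 50% is only a warning, so also compare a functional pathway readout against heterozygotes and true wild type, ideally including primary cells challenged in culture. Also test controls for the recombined allele, since germline or leaky excision can escape routine genotyping.

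Then run a small pilot, about four to six per group, comparing homozygous and heterozygous transgene carriers, each with and without Cre, plus colony mates lacking the transgene. Use a reduced dose, starting around a quarter to half of the current one, with frequent monitoring and humane endpoints. Cover the full planned duration, because partial rescue can delay injury. Among Cre-negative mice, sensitivity confined to rescued homozygotes indicates incomplete rescue. Sensitivity in all transgene carriers implicates the insertion or overexpression, while sensitivity throughout the colony calls for background testing and health screening.

If rescue is incomplete, use Cre-negative heterozygous carriers as controls, provided they tolerate the challenge. Analyze rescued homozygotes separately, since using them as controls understates the pathway's importance. Compare tissue injury before the most sensitive group becomes ill, such as at 8 to 24 hours. Report the existing result as accelerated deterioration on a sensitized background. If the body-wide deficiency obscures the tissue's role, move to a conditional knock-in, or place the mutation over a floxed endogenous allele.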